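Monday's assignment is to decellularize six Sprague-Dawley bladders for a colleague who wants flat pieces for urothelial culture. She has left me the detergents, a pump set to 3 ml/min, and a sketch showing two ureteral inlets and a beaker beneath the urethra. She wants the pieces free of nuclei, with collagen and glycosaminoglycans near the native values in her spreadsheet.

I'll slice off each apex before starting the pump, then position that opening over the beaker. Solution from the ureters must pass through without accumulating, and if a bladder plumps up, I'll free or broaden the outlet.

Following the sketch would distend the organs without cleaning them better. I'd be handing her thinned tissue with much of its collagen and glycosaminoglycan gone and DNA two- to threefold higher. Since the backing for this is slim, I'll stain an early piece for nuclei and assay it against her native values.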